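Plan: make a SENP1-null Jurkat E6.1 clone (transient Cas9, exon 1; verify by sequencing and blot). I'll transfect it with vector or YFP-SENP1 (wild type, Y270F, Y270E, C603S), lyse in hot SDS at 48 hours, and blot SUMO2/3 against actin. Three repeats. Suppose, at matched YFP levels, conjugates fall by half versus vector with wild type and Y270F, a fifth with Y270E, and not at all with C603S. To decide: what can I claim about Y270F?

SENP1 removes SUMO from proteins using its catalytic cysteine, C603. Hot SDS stops deconjugation at lysis, so the blot captures the balance in the cells. A fall with wild type but none with C603S ties the effect to the added enzyme's catalytic activity.

Could the clone have altered SENP2 or T cell receptor signalling proteins? It could, but every construct goes into that same clone, so any such change is in the shared baseline. It would not make an inactive Y270F lower conjugates while vector and C603S stay high.

I can therefore claim that Y270F retains SUMO2/3-deconjugating activity in cells, comparable to wild type at matched expression, with both halving bulk conjugates. Neither the tyrosine hydroxyl nor phosphorylation at 270 is required for that activity under these conditions. Y270E gives roughly 40% of the wild-type reduction, so the assay can register a partial defect. That pattern fits inhibition by negative charge at this site, although glutamate only roughly imitates phosphotyrosine. Y270F can serve as my active, non-phosphorylatable variant.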